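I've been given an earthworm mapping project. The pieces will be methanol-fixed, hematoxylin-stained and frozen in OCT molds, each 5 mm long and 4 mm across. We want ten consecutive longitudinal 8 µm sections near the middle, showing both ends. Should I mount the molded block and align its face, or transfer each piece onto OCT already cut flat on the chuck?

Lengthwise worm sections make me think about hidden tilt, since a specimen needn't freeze parallel to its block. For that to destroy a series, though, the rise from end to end has to approach the specimen's thickness. A nematode 150 µm wide and 5 mm long reaches that point at about 1.7°, and is worth re-embedding on a pre-cut bed.

My pieces are nearly as thick as they are long. Even 2° shifts one end by only 175 µm out of 4,000, leaving well over 400 full-length sections when I need ten. The slenderness that causes the trouble is missing, so a transfer would gain me practically nothing.

I'll mount the molded block, align its face with the blade and let it equilibrate. Then I'll trim roughly 2 mm into the tissue and collect my ten sections.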